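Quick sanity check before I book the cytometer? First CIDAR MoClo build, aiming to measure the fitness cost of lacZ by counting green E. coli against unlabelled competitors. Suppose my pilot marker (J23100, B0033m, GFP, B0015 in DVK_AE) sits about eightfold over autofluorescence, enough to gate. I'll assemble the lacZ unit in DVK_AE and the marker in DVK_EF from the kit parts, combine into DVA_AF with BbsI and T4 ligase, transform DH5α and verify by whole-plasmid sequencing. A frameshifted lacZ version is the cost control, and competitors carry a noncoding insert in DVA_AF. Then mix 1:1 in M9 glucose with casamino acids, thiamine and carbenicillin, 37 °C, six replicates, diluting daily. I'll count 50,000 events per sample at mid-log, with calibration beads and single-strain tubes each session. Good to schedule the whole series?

Your fitness estimate depends on every marked cell falling inside the green gate, because anything dimmer is counted as a competitor. The question is therefore whether the pilot's eightfold separation will carry over to the strains you actually compete.

Several other worries look manageable. GFP has its own cost, but the frameshifted control carries it too, so the comparison between the two competitions should largely remove it. DH5α makes no active β-galactosidase on its own, and your medium covers its thiamine requirement. Carbenicillin can be depleted by shared β-lactamase, but substantial plasmid loss should show up as dark cells in single-strain tubes, provided they are passaged alongside.

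The harder problem is that the pilot is a different construct. Moving from AE to EF changes the fusion site in front of J23100, whose −35 box sits at the very start of the promoter. RNA polymerase also contacts the DNA just upstream, which will now be a new junction and the end of the lacZ unit. That can shift expression severalfold even when sequencing is perfect. With a weak ribosome binding site, you have little margin: as a rough illustration, a threefold drop would probably make the populations overlap. Making LacZ could dim GFP further by competing for ribosomes, so the test strain would lose more cells from the gate than its control. A constant miss rate can be corrected, but one that drifts during passage would resemble a fitness cost. Beads and single-strain tubes would reveal the overlap, though only after you had committed to the series.

I would hold the full booking and add one short session with both finished DVA_AF green strains and the competitor, alone and in known mixtures, at mid-log in your M9 medium. Schedule the series if they separate cleanly, and otherwise rebuild both markers with a stronger ribosome binding site. I am confident the pilot cannot guarantee the final brightness, although the marker may prove adequate.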